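Photobleaching is used to ask whether a protein is fixed in a structure, since a bleached patch stays dark when molecules cannot move in. With lamins, which line the nucleus, a poorly assembling mutant can seem properly fixed because a lipid tail attaches it to membrane. In general, two means of achieving one state can each hide a defect in the other.

Consider a case from plant immunity.

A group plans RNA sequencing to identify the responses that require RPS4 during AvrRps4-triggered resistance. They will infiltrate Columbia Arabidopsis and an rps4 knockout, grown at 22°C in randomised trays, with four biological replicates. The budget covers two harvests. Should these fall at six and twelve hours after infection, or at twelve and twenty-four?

Either schedule assumes that taking away one trigger takes away its consequences. Where another trigger leads to the same response, the subtraction reveals little. RPS4 corresponds to lamin assembly, and backup resistance to the lipid tail. Defence genes switched on by both would probably be misfiled as unrelated to RPS4, at any harvest time.

The tail can be removed by a single mutation, whereas deleting SNC1, one source of the backup, removes only part of it. Slight warming can do more. The knockout can resist like wild type at 22°C and be fully susceptible at 24°C, although laboratories' results are not uniform.

The group should first count bacteria at both temperatures on days 0, 2 and 4, using effector and empty-vector strains. If only wild type is protected at 24°C, they should grow and infect the sequencing plants there, and choose harvests from a short marker-gene time course at that temperature.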